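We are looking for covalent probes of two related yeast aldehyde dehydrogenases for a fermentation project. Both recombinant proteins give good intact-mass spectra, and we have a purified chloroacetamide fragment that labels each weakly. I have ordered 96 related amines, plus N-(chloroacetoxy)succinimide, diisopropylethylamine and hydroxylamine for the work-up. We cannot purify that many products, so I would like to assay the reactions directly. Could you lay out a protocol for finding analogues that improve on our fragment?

The most important decision is whether each enzyme should meet hydroxylamine at all. Quenching everything seems safe because leftover ester can acylate protein, but the quencher enters the assay and can abolish the protein signal. Close relatives can differ. The evidence comes from a few deubiquitinases, with no established mechanism or safe concentration, so test both of your enzymes.

1. Prepare four incubations per enzyme, containing DMSO, hydroxylamine at your intended carry-over concentration, quenched amine-free reaction mixture, or unquenched amine-free mixture. Use the conditions in step 5. Record absolute protein signal, mass and adducts.
2. Choose quenching only if the signal survives. Otherwise omit it, as long as the unquenched blank leaves the enzyme mostly unmodified. Each chloroacetylation adds about 76 Da. If neither option works, lower the ester excess or purify a smaller set.
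3. Combine 20 µL of each 10 mM amine in DMSO with 20 µL of DMSO containing two equivalents of ester and three of diisopropylethylamine. Reserve DMSO-only and reagent-only wells. After one hour, check conversion by LC-MS.
4. For a tolerant enzyme, quench a separate aliquot immediately before use, at the concentration you tested. Give a sensitive enzyme untreated material.
5. Dilute the nominally 5 mM products to 50 µM with 0.5–1 µM enzyme in 25 mM HEPES pH 7.5 and 50 mM NaCl. Leave for 24 hours at 4 °C, then acquire intact masses.
6. Read the background from the reagent-only wells. Unquenched ester is at most the nominal fragment concentration × (ester equivalents − fractional conversion), which is 50–100 µM here.
7. Accept analogues whose expected single adduct exceeds that of your purified parent at 50 µM. Reject any that label more than once, and rank separately for each enzyme and quench condition.
8. Purify and retest the winners. Extra labelling may reflect only reactivity or lipophilicity, so assess selectivity independently, for example by competitive profiling in yeast lysate.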